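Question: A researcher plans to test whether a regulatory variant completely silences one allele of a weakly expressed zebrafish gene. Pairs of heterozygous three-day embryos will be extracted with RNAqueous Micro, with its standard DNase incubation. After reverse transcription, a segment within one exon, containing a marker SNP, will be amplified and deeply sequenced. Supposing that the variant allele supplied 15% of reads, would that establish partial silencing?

Model answer: It would not. The method estimates a proportion after a step that is presumed to remove a competing source with a proportion of its own. If removal is incomplete, the result is a blend, shifted towards the contaminant's composition.

A heterozygote's genomic DNA carries the two alleles equally. If it supplied 30% of the amplified templates, a wholly silent allele would receive 15% of reads. Complete silencing would then be mistaken for partial, however deep the sequencing.

Carryover is a real prospect, because RNAqueous Micro's DNase is inadequate at this input, and some DNA withstands a repeat digestion. RNeasy Plus Micro clears nearly all of it with the gDNA Eliminator column alone. This finding has no established mechanism and supports only a default choice between these two kits.

The researcher should extract with RNeasy, then run qPCR on 2 ng of RNA without reverse transcription, including no-template controls. One assay should cover the SNP segment, and another a multicopy repeat, which uncovers traces invisible to ordinary gene assays. If the segment amplifies, the RNA needs a heat-labile double-strand-specific DNase and retesting. The allele ratio should be interpreted once no more than a weak repeat signal remains.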